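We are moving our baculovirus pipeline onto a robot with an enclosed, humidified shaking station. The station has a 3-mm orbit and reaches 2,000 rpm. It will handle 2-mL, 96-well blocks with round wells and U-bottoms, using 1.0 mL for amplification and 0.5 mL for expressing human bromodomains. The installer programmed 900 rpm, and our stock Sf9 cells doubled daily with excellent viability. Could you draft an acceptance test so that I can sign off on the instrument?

Reprogram the station to 1,200 rpm for every culture stage, and base acceptance on infected cells. Your growth run tested the cells that are easiest to suspend. Sinking speed follows diameter squared, so an Sf9 cell that widens by 25% during infection falls about 1.6 times faster. At 900 rpm, both virus stocks and protein yields can become erratic.

1. Load blocks with visibly swollen, infected Sf9 at both working volumes. Include Hi5 if the robot will ever handle them.
2. Run them under breathable seals at 27 °C and about 70% humidity, for no more than four days.
3. Inspect the well bottoms the moment the station stops. Count cells from the upper liquid, resuspend, and count again. An increase means that cells had settled.
4. Sign off when there is no sediment, seals stay dry, and viability, titer and yield resemble those of parallel flasks.

The recommended speed rests on one laboratory's experience, with no established ceiling. If you want to map your station's working range, try 1,000, 1,200 and 1,400 rpm.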